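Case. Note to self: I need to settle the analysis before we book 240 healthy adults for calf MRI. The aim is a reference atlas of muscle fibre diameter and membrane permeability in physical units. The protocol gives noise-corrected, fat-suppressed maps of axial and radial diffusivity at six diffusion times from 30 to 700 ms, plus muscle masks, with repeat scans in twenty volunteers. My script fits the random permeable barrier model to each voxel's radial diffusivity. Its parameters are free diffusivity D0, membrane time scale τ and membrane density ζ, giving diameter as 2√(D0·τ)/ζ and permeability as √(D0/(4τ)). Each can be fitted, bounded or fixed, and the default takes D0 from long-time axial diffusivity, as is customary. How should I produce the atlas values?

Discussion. The default is tempting because fixing D0 steadies the fit, but what does it assume? The model describes membranes in an otherwise uniform medium, so its D0 is the diffusivity across the fibres with those membranes removed. Axial diffusivity supplies that only if the cell interior is isotropic. I know from muscle anatomy that it is packed with aligned filaments and reticulum, which hinder sideways motion over distances water covers well before 30 ms. The appropriate D0 could therefore be lower than the axial value, and the default would blame the difference on membranes.

Would that matter? Suppose axial diffusivity is 2.0 square micrometres per millisecond, the true transverse D0 is 1.7, and my earliest radial value is 1.4. The fractional drop assigned to membranes grows from 18 to 30 percent. Since the early drop tracks surface-to-volume ratio, diameter could come out substantially too small, with permeability shifting too. Repeat scans would faithfully reproduce that bias, which is a serious problem for an atlas in physical units.

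Noise floor and fat worry me less, since both are already handled. Using long-time axial values doesn't rescue the assumption, because waiting cannot remove intrinsic anisotropy. Fixing τ instead would largely dictate permeability through the formula.

Can I simply free D0? At 30 ms water has moved about ten micrometres, so I never see a membrane-free plateau. Three parameters from six noisy points will probably trade off badly in single voxels. But I have masks, and an atlas needs only values per muscle. Averaging could buy the necessary precision, though I can't assume it will.

I'm fairly confident the default risks material bias, and less sure the alternative is identifiable. I'll fit muscle-averaged radial curves with D0, τ and ζ all free within broad physical bounds. I'll scan the twenty repeat volunteers first, checking that likelihood profiles close inside those bounds and that estimates agree between visits. If so, we book the rest and report model-based diameters and permeabilities. Otherwise, the protocol needs shorter diffusion times before we book.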